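Biological functions share parts and support, so a change aimed at one often damages another. The intended function then gets credit for the entire defect.

Deleting the catalytic portion of ATP synthase in the bacterium Zymomonas ought to leave other ATP sources working. Yet starved mutants also make little ATP from glucose, which needs no synthase. The reason is unknown, but using them as a blank can overstate what the synthase does.

Similarly, ATG2A mutants described as unable to carry lipids between membranes may also be poor at linking the membranes, though the evidence is slim. Until linking is tested, their failure to replace the normal protein doesn't prove that lipid carriage is essential.

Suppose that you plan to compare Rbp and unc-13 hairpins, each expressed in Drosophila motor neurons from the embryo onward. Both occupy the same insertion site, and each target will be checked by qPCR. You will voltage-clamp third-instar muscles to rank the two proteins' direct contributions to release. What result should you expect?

Each hairpin, like those mutants, is presumed to leave everything else working. Expect both to remove most evoked release, which invites calling the proteins equally important. That may flatter Rbp. Its knockdown approximately halves unc-13 mRNA and lowers synaptic Unc-13A almost as far as the unc-13 hairpin does, whereas unc-13 RNAi spares Rbp. Both lower cac and Rim. Coordinated regulation is a possible explanation, but the evidence is narrow. Since the extra losses lie in other genes, examining the target and predicted off-targets won't reveal them.

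1. Sort neurons from both knockdowns and a matched non-targeting control.
2. Measure Rbp, unc-13, cac and Rim in every genotype, with enough biological replicates to resolve a 30–50% decrease.
3. Check decreases by summing partner staining within each Brp-marked active zone.
4. Repeat with a non-overlapping hairpin to distinguish coupling from off-target silencing.
5. If a partner falls, report a combined perturbation, and withhold the ranking until that partner is restored or spared.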